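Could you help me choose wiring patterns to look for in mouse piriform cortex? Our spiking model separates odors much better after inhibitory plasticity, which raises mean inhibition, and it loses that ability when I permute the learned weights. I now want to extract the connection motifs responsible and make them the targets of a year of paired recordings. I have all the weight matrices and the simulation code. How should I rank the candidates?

Before ranking motifs, establish that the improvement needs any. Permuting can strip inhibition from the cells that need it most, so the failure may reflect damage.

Generate an untrained network from your original weight distribution and multiply its inhibitory weights until its excitation/inhibition balance equals the trained model's. Freeze it, confirm similar rates, irregularity and correlations, and retrain the decoder.

If held-out accuracy approaches the trained model's, even for difficult odor pairs, aim your recordings at overall balance. Pursue motifs if the trained model stays reliably ahead across seeds.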